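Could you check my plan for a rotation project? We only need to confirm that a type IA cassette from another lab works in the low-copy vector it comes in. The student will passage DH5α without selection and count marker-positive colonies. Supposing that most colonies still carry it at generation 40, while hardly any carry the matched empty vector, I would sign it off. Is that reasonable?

Yes, the ordinary comparison is enough. Extra engineering is for cassettes that seem to do nothing, as operator-flanked RA3 does on mini-RK2 in E. coli without lacIq. Such a negative calls for a retest between lac operators on a lacIq backbone. In your scenario the plasmid persists while its empty counterpart vanishes, which already demonstrates the activity you care about. Have the student score both strains at 0, 20 and 40 generations, and sign the cassette off when that gap appears.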